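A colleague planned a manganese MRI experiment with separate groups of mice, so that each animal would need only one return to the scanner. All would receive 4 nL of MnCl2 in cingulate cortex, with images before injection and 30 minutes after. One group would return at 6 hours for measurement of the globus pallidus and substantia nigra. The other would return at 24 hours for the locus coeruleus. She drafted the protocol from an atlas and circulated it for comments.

The assignments are likely to catch each region at its weaker time. They assume that a longer path needs a later scan, yet arrival time, estimated as length divided by roughly 5 mm/h, is under two hours for an 8 mm route. Both groups return well after that.

Overnight change depends on the balance of delivery and clearance, whether or not the same mice are rescanned. This small injection will have almost vanished at 24 hours. The directly supplied locus coeruleus should therefore be enhanced at 6 hours and fading afterward, despite its remoteness and sparse input. The closer pallidum and nigra should go on brightening, perhaps because the striatum takes up a large load and passes it along. As drafted, the protocol could make a real brainstem projection look negligible.

I recommend these revisions.

1. Measure every region in both groups, randomize mice to return times, and state the expected directions beforehand.
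2. Use the dark core in each 30-minute image to check that injection positions match. Sites a millimeter apart can label different structures, which would masquerade as a time effect here.
3. Confirm that the injection site has faded in the 24-hour group.
4. Register the images, normalize their intensities, and take the mean signal S in bilateral regions about 0.3 mm across.
5. Compute each animal's enhancement as 100 × (S(return)/S(30 min) − 1). Compare groups for each region, including a random animal effect when both hemispheres enter the model.
6. Look for spillover in the fluid and tissue beside the locus coeruleus.
7. Report intensity separately from extent, defined as significant voxels divided by all voxels in the structure, because the two can disagree.

The expected pattern has only a small evidence base and should be treated as a hypothesis. Two return times cannot locate a maximum or demonstrate synaptic crossing. If she raises the dose, infuses continuously or uses mice with impaired transport, she should first run a pilot time series.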